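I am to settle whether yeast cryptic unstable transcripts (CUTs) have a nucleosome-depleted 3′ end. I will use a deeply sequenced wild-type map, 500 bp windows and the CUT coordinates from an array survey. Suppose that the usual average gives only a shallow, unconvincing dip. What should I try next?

Too few reads would be most people's guess, but this map is deep. I am more uneasy about treating all the entries as alike, since a marked feature fades when averaged with members that lack or oppose it. Neurons locked to two opposite phases of a stimulus get a feeble overall locking score for that reason.

My shallow dip could be a minority's deeper one, which I would wrongly assign to every CUT. Around a fifth of array calls are not confirmed by RNA-seq, and those dominate the dip, probably because some are stable RNAs.

Next, then, I will retest the defining property, accumulation without the nuclease Rrp6. With replicated, strand-specific RNA-seq from matched wild-type and rrp6Δ cells, I will confirm entries showing a sustained rise of about twofold, leaving faint ones undecided. I will replot confirmed and unconfirmed entries separately. Since imprecise ends can blur depletion, I will describe a flat confirmed curve as lacking a well-defined depleted region.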